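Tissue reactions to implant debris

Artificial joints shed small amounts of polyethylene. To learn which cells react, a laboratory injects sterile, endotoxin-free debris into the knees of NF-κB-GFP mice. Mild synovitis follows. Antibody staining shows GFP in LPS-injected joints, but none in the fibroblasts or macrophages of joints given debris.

Neither population can be excluded. Mild sterile inflammation may leave all cells unstained, and LPS verifies detection only of strong activation. Evidence for this comes from limited lung work, so test the joint directly. Sort both populations from debris, vehicle and LPS groups, excluding neutrophils, with at least four independent preparations each. Measure targets such as Nfkbia, Nfkbiz, Cxcl1 and Tnf by qPCR, and calculate 2^(−ΔΔCt) relative to reference genes and the corresponding vehicle population. Reproducible induction of several targets identifies a responder, whether or not GFP appears.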